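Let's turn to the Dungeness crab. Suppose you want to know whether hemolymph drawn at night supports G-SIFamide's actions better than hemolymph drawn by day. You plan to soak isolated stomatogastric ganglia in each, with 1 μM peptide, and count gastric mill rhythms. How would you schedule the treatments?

Every count comes from dosing living tissue, which may stay changed afterward. In Cancer borealis, one such soak largely prevents a second gastric mill response despite washing, although the pyloric response carries on. For your species, we need to check.

Give your strongest treatment, wash for your intended interval, repeat it, and score gastric mill activity. Also challenge time-matched ganglia that first received only control solution. If only pretreated ganglia decline, that's carryover. If both groups do, suspect rundown or the control. If the response repeats, counterbalance the two treatments. Otherwise, give each ganglion just one.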